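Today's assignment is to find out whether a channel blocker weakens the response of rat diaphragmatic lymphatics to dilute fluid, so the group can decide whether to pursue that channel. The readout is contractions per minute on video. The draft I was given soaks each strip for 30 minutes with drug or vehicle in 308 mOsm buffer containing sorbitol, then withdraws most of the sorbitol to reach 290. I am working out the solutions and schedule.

Withdrawing sorbitol does two things: it lowers osmolarity and removes something that slows these vessels, by about a fifth at 16.5 mM. A blocker that altered sorbitol's action could therefore look like a blocker of osmotic sensing. Expressing rates as percentages won't separate those explanations.

I'll use 16.5 mM glucose and step mannitol from 16.5 to 1 mM. But I can't just change the bottle. I can trust mannitol for roughly 20 minutes altogether, and the soak would exhaust that before I recorded anything. Drug loading has to happen in glucose-only buffer.

That makes glucose my first check, as high levels inhibit some lymphatics. I'll compare both planned concentrations with about 5 mM and proceed only with non-suppressive ones. Then I'll confirm how long the mannitol control tracks glucose-only strips at 308 mOsm.

After loading, each strip gets 5 minutes of mannitol baseline and 15 minutes at 290, with drug or vehicle maintained. Matching strips stay at 308. I'll score every minute and judge the blocker separately on the early acceleration and the later dip.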